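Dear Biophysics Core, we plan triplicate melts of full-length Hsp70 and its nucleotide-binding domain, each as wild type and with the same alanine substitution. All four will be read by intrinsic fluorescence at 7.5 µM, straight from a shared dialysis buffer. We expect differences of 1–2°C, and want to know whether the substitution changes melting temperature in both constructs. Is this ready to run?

Small shifts compared across truncations make us ask whether the treatment brings along anything that the control lacks. In jellyfish embryos, for instance, a badly seated graft can reorient surrounding cells, probably through strain or altered adhesion, whatever gene was silenced in it.

In melts, that baggage can be an added compound's general stickiness. Even detergent can give a domain-dependent rise of 1–2°C, though reports vary and decreases also occur. People mapping a compound's site should therefore check concentration-matched detergent on each construct and demonstrate saturable binding independently.

That problem requires an added molecule, and your paired samples differ only by one side chain. Wild type is already the matched control. Send the samples as planned, and we'll subtract each wild-type melting temperature from its mutant's.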